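A brief pulse of acid can halve the mass of a paired protein on a sensor chip, as one subunit washes away. The remaining subunit may then bind a partner that the pair ignored, probably because the site faced inward.

On nanoparticles, small ligands level with a dense polymer coating capture protein poorly, probably because the chains engulf them. With shorter surrounding chains, capture improves. Both examples gain binding by losing neighbouring material.

**Worked case**

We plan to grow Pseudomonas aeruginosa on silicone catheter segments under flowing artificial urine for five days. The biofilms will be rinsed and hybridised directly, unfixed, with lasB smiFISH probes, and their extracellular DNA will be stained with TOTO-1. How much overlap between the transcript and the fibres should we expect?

Any target on these fibres also has close neighbours, and whatever covers a site lowers the apparent amount. DNA stands where the second subunit or the coating stood. We should suspect that overlap will be slight, even if the fibres are rich in RNA.

In static biofilms, bound DNA keeps probes from matrix mRNA until it is partly digested. Catheter growth needs its own test and, unlike the spare subunit, the fibres must remain. Before hybridising, expose segments to 0, 0.02, 0.05 and 0.1 mg/mL RNase-free DNase I for 30 minutes at 37°C. Shielding should show as signal rising above equally digested scrambled-probe controls. Measure overlap at the gentlest dose that clearly labels unbroken fibres.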